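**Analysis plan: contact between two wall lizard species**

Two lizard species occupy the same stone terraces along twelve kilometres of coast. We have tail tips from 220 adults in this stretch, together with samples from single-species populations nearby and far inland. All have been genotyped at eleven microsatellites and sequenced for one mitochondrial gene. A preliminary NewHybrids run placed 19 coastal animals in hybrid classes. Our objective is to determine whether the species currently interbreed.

Our starting hypothesis is that all 19 lizards are pure. At this panel size, NewHybrids can misclassify around one pure individual in ten, enough to suggest a hybrid zone between isolated species. Alleles that independently reached the same length are a likely reason. The rate is poorly known across taxa and cutoffs, so step 2 carries the most weight in judging the preliminary result.

1. We will use both nearby and inland populations as pure references for each species.
2. From these we will simulate parentals, F1s, F2s and both backcrosses, and classify them with our actual settings. The fraction of parentals called hybrids, f, gives an expected 220 × f false calls. Our count must exceed this, allowing for uncertainty in f and for sampling variation.
3. We will compare each assignment with Structure at K = 2. Because Structure overlooks some true hybrids, calls unique to NewHybrids will remain unresolved.
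4. We will repeat the runs with and without references and on subsets. Assignments that shift will be considered unreliable, whatever their posterior probability.
5. We will genotype candidates and references at thousands of SNPs. Confirmation requires mixed ancestry and an intermediate position on the principal component separating the species.
6. We will calculate D = (ABBA − BABA)/(ABBA + BABA), ordering populations as inland A, coastal A, coastal B and an outgroup. ABBA counts sites where coastal B shares the derived allele with coastal A alone, and BABA those where it shares it with inland A alone. Significance will come from a block jackknife. Ongoing local exchange predicts positive D, while equal sharing suggests older exchange or none. Mitochondrial mismatches alone will not count as current interbreeding.

Unconfirmed animals will be reported as putative hybrids, without claims about fertility. An absence of SNP admixture on the shared terraces will support strong isolation.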